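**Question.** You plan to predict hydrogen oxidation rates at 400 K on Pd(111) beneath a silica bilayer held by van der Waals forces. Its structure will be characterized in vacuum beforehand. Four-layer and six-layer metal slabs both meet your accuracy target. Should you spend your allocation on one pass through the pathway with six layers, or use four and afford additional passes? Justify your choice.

**Model answer.** One pass permits only one assumption about where an unbonded film lies while chemistry proceeds. Barriers can depend on that assumption, probably because sliding brings open or crowded regions over the reacting atoms.

On ruthenium, this bilayer's treatment can make a difference of roughly 0.7 eV. Similar sensitivity is plausible on palladium, though its size and direction are unknown. The thicker slab could yield a precise rate with a large, invisible bias.

Take four layers and run two passes from one optimized geometry. Free the film completely in one, and fix only its x and y in the other, so that it can still rise. Include hydrogen entry and water escape in each. Build separate kinetic models, trust the conclusions they share, and give the rest as ranges.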